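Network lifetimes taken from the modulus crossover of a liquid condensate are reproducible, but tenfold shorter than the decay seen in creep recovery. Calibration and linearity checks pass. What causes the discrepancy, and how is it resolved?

Most likely the condensate has at least two relaxation modes, and the crossover is tracking the fast one. The inverse crossover frequency equals the network lifetime only for a single Maxwell mode. Condensates often need two, usually assigned to fast conformational motion and slow network reconfiguration. Once the fast mode's viscosity exceeds about a quarter of the slow mode's, even a single clean crossing lies nearer the fast time, while late recovery is dominated by the slow mode. Recovery also measures retardation times, which differ from relaxation times. An ideal Maxwell liquid has no delayed recoil at all.

The quickest test uses your existing data. Check that the crossover was converted as τ = 1/(2πf) if it was in hertz, since omitting 2π would make this time longer, while applying it twice would make it about sixfold too short. Then fit G′ and G″ together with two Maxwell modes, adding more modes or a solvent viscosity only if the residuals require it, and predict the recovery for your actual loading time. Slow modes may lie below your frequency window, so extend the sweep one or two decades lower or fit both datasets together. If one spectrum describes both, the discrepancy is resolved. Recovery that slows with longer loading, then stops changing, points to further slow modes.

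If that fails, consider ageing next, especially if creep was always measured last. Run a sweep, a creep test and another sweep on one sample. If the crossover drifts, compare fresh samples at matched ages, with temperature and evaporation controlled.

The other candidate is a restoring force from outside the network. Surface tension drives shape recovery on a timescale of roughly viscosity times radius divided by tension, and an optical trap left on recentres a bead at a rate set by stiffness and drag. Vary droplet size or trap stiffness. If the decay follows either, include that force in the model, or use larger droplets with the bead central and the trap off during recovery.

Report the slower fitted time as the network lifetime, with its uncertainty, along with the fast time, the ratio of mode viscosities and the zero-shear viscosity. If the slow end remains unresolved, give the crossover time only as a lower bound. A broad spectrum may have no single lifetime.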